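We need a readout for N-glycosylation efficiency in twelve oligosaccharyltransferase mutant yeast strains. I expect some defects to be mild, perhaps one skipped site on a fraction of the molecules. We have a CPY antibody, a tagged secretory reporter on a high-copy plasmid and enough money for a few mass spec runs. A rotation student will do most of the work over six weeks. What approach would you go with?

I'd screen all twelve strains by western blot for endogenous CPY, then spend the mass spec money on the few that need it. CPY has four N-glycans, and each skipped site removes roughly 2 kDa, giving a ladder below the 61 kDa mature form. I'd leave the high-copy reporter aside, since variable copy number and extra secretory load could blur mild differences.

Have the student harvest about 5 OD units at mid-log phase, extract by NaOH/TCA and load 0.2 to 0.5 OD units per lane on a long 8% gel. Include wild type, an Endo H digest and a known hypoglycosylating strain, such as an alg6 deletion, on every gel. Using fluorescent detection and three independent cultures, report the fraction of CPY missing at least one glycan. Endo H should collapse a true ladder to one band, which distinguishes it from proteolysis or precursors. Check that the strains are PEP4 positive, since CPY maturation depends on it.

In week one, mix the control mutant extract into wild type at 5, 10 and 25% to learn how small a defect you can see. Finish the screen by week three, leaving time for mass spec and repeats. Grow any temperature-sensitive alleles at a semipermissive temperature too.

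Normal CPY doesn't clear a mutant, because some OST defects, notably in Ost3 and Ost6, affect particular sites. I'd therefore use mass spec on wild type and one or two interesting mild or apparently normal strains, with replicates. Cell wall preparations treated with Endo H work well, since the remaining GlcNAc marks occupied sites across many proteins. Book the facility now.

If CPY shows little, blotting for Pdi1 or Wbp1 is a cheap second test if you can borrow antibodies. Your reporter becomes useful if you want to ask whether heavy substrate load exposes a hidden defect.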